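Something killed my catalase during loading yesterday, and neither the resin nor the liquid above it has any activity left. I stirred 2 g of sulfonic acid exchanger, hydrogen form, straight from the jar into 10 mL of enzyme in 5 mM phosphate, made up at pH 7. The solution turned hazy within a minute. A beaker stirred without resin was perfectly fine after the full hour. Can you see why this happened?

The resin almost certainly acidified your solution. In the hydrogen form, a sulfonic exchanger swaps its protons for the sodium or potassium in your buffer. Two grams carries several milliequivalents of acid, against only 0.05 mmol of phosphate, so the buffer became dilute phosphoric acid, probably around pH 2.5. Catalase unfolds and loses activity there, which explains the rapid haze and the healthy control. Check the pH of the leftover liquid to confirm it. That batch is unlikely to recover.

Next time, convert the resin to the sodium form first. Wash it with about ten bed volumes of 1 M NaCl, continuing until the effluent is no longer strongly acidic, then with 100 mM phosphate at your loading pH, and finally with your dilute loading buffer. Let it stand in that buffer for 15 minutes and check that the pH holds before trying a small portion of enzyme.

Even then, binding may be poor. Bovine liver catalase has an isoelectric point near 5.4, so at pH 7 it is negatively charged, like the resin. If that is your enzyme, I would switch to an anion exchanger such as DEAE or Q agarose, equilibrated in 10 mM buffer at pH 7 to 7.5. Its large pores also admit catalase, which ordinary gel-type polystyrene exchangers largely exclude.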